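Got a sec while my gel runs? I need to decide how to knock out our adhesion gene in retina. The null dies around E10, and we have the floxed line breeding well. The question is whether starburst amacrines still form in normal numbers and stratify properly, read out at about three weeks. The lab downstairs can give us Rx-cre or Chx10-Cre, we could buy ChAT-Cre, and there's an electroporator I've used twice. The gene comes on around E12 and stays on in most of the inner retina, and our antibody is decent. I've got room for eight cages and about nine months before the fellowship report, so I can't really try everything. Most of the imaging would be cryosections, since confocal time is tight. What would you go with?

I'd take Rx-cre. It acts before your gene comes on and starbursts are born, so it tests both number and stratification. Chx10-Cre is notably mosaic, and ChAT-Cre acts too late to test formation.

Cross Cre-positive flox/+ offspring to flox/flox, and you should have P21 mutants in about four months. Genotype for the deleted allele to catch germline recombination. ChAT staining on cryosections gives you counts and both bands without much confocal time. Rx-cre can be patchy too, so check protein loss with your antibody, ideally in newborns from the first mutant litter. Deletion may be most complete nasally, so mark orientation, cut nasotemporally and, if your staining agrees, make nasal retina your main comparison with controls.

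The main risk is that losing adhesion everywhere wrecks lamination. If so, ChAT-Cre is the follow-up for a starburst-autonomous role, though it may miss early stratification. Skip electroporation, since starbursts are born before the usual P0 window.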